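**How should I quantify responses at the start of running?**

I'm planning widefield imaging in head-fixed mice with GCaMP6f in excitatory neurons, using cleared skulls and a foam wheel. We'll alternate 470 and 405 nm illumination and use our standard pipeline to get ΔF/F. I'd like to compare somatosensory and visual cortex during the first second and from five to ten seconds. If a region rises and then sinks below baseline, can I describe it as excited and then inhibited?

**Best answer**

You'll need GFP-only mice before you can say that. With your preparation, ordinary GFP gets brighter as soon as the animal runs and then slowly gets darker, despite being insensitive to calcium. Changing absorption by blood is the likely explanation. Taken at face value, your traces could inflate the excitation and supply the entire "inhibition."

First, if your surgeries are still open to change, use glass in place of the dorsal skull. That gets rid of most of the quick brightening and lets you treat a big, fast rise as mainly calcium. Your five-to-ten-second period will still contain the dimming.

Second, and most important, book two or three mice expressing GFP in the same cell population. Give them the same surgery, illumination and wheel training, and select similar running bouts. If you add a drug later, they get it too, since it can change the artifact.

Third, run their movies through your pipeline with identical settings. For each region, plot both groups' onset averages with and without the 405 nm correction. There is only slim evidence that this correction misses the artifact, and these plots will show whether it does on your rig.

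Fourth, compare sizes in each of your two periods. There's no established percentage of the GCaMP signal that you can write off in advance. Don't treat GCaMP minus GFP as exact, either, because the groups differ in brightness and background.

If corrected GFP is flat or far smaller in both periods, keep your pipeline and report the changes as calcium. If it rivals GCaMP in one, hold back your claim for that period. In that case, start by trying a correction fitted to GFP data, test it on GFP animals excluded from the fit, and confirm any headline suppression with two-photon imaging of cell bodies or with electrodes.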